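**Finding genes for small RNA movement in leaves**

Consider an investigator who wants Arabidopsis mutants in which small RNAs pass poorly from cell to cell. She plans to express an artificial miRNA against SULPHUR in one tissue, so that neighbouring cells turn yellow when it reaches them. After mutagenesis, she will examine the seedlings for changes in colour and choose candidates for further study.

The choice of source tissue determines what she can see. The companion-cell promoter SUC2 produces halos around veins, but these can survive a substantial defect. In Col-0 leaves, the pectin mutants *pmr5* and *pmr6* have clear, reduced halos with about half to two-thirds of dye movement gone.

Use the epidermal ATML1 promoter for this purpose. Select a single-locus line whose miRNA abundance resembles that of an established SUC2 reporter. Its blades bleach throughout because the miRNA moves into the mesophyll. Search the M2 for partial regreening, and compare chlorotic area divided by rosette area with the parental value.

Reduced abundance and reduced movement can occur together, as they do in *hasty* carrying a SUC2 reporter. Before rejecting a candidate with less miRNA, therefore, calculate:

tissue ratio = miRNA in mesophyll ÷ miRNA in epidermis

Compare this with the parent's ratio, preferably including a hemizygous reporter or biogenesis mutant as a control. Retain candidates with a lower ratio, and take forward those that load AGO1 normally.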